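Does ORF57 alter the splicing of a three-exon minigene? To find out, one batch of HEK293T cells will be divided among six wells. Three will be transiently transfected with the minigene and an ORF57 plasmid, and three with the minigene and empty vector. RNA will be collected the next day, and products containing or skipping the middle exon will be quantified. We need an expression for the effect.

Let T be transcript abundance and p the fraction containing the exon. Inclusion signal I is proportional to Tp, and skipping signal S to T(1 − p). Thus I alone follows abundance, whereas I/(I + S) cancels T and gives p.

A difference in p might understate regulation when the reference is a selected clone expressing less protein than its parent. These wells share one batch of cells and receive ORF57 transiently, so no such clone exists. Calculate 100 × I/(I + S) per well and report the ORF57 mean minus the empty-vector mean.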